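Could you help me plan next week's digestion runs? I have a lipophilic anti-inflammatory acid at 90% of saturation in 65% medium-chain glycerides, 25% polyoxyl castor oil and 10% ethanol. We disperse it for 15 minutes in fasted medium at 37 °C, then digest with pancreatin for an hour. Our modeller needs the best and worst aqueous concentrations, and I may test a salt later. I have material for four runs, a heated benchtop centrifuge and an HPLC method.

Expect the best value just before you add pancreatin and the worst about 5 minutes later. Fine undigested droplets stay in the supernatant and count as aqueous. Once digestion starts, much of the drug can pass into dense oil and precipitate before partly coming back. Using the one-hour value as your worst case could therefore be far too optimistic.

1. Make your first run a pilot with the real loading and enzyme activity. Withdraw small aliquots during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Add one at about 2 minutes, since your modeller needs the actual minimum. The pattern is established for only one acid and its salts, so this check matters.

2. In the other three runs, collect the high sample as dispersion ends, before any enzyme goes in.

3. Collect the low sample when the pilot was lowest. If the pilot fails, use 5 minutes. Mix in lipase inhibitor immediately, because the composition is changing fast.

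4. Set aside an unspun portion of each sample. Spin the rest at 9,800 g and 37 °C for 15 minutes. Pipette the supernatant without touching the drug-rich oil, which sits directly above the pellet.

5. Assay both portions and calculate percent aqueous as 100 × aqueous concentration / total concentration. Account for dilution by enzyme and titrant, and use absolute concentrations when comparing different loadings.

6. Check that the high sample is close to the total and the low one well beneath it. If not, go back to the time course. Relabelling the tubes will not recover an extreme you missed.

Give the salt its own pilot. At roughly 10% by weight or more, a lipophilic salt can separate as oil during dispersion, so the maximum may lie elsewhere. Also tell your modeller that these values include drug in droplets and micelles, and need not predict free concentration or flux.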